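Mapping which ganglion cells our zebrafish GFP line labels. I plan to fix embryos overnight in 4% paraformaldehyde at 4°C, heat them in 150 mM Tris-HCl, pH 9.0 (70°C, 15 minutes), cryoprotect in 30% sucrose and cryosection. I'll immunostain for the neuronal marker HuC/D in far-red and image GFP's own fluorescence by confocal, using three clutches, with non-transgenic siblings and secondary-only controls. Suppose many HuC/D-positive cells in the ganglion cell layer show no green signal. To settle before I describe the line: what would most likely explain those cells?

The step that could create false negatives is the heating, since I am relying on GFP's own fluorescence. However, GFP is a very stable protein that unfolds at roughly 75–80°C and tolerates pH 9 well. Fifteen minutes at 70°C after fixation may dim it somewhat, but should leave it readily visible. All cells in an embryo get the same treatment, so modest dimming would hide only the faintest expressers. It would not leave many cells blank beside clearly green neighbours. Non-transgenic siblings will set the green background, and secondary-only sections will do the same for far-red.

That leaves the biology. HuC/D marks ganglion cells broadly, whereas a transgene often labels only some, through subtype specificity, timing or variegation. A similar pattern across the three clutches would support a reproducible subset. HuC/D also marks amacrine cells, so displaced amacrines will account for a minority of the unlabelled neurons in this layer.

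Most likely, these cells really express little or no GFP, and I should describe the line as labelling a subset of ganglion cells.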